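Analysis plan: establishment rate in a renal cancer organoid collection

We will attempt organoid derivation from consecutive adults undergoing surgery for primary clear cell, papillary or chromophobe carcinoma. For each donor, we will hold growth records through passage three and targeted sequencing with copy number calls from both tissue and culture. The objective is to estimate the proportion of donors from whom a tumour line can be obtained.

Culture conditions will be fixed in advance. Tumour-rich tissue will go directly into medium with 50 ng/mL EGF and with neither R-spondin1 nor A83-01. Nearly all such tumours require EGF to form organoids, but they do without the latter two factors, each of which supports normal kidney growth. Using rich medium and scoring growth alone could inflate our estimate with cultures of normal epithelium.

Before examining culture DNA, we will designate one somatic mutation or copy number change confirmed in each donor's tissue. Its allele fraction or copy ratio at passage three will be reported beside the tissue value. Agreement will be interpreted as retention of the tumour and not as purity, given the non-tumour cells in surgical samples.

The establishment rate will equal the number of donors with an expanding, marker-retaining culture divided by all donors attempted. For recruitment, we will assume roughly three in four.

Cultures with a fading marker will be classed as suspected normal overgrowth, and any repeat attempt from purer tissue will be reported separately. Only expanding cultures that keep their marker will enter the numerator.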